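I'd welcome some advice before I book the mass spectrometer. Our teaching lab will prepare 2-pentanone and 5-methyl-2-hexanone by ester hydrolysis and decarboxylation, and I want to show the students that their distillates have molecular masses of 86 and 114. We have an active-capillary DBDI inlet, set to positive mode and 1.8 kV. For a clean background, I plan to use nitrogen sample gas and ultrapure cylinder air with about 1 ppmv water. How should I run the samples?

Most people would set collision energy to zero, look for m/z 87 and 115, and add more sample if the peaks were weak. With your air, that will give mostly fragments, and students could conclude that good preparations had failed. Very dry carrier breaks up small ketones, most likely because N₂H⁺ transfers its proton so energetically. It also leaves the blank with less than a tenth of its humid ion current.

Put a bubbler of pure water in the air line. Use 850 sccm through it, in roughly 1100 sccm overall, and equilibrate for at least 8 minutes.

Before class, scan a blank and 2-hexanone from m/z 10. Repeat with dry air once the signal settles, then with humid air, changing nothing else. Seeing m/z 101 give way to 45 and 55 and come back confirms the effect on your instrument.

Tell the students to expect hydrates, plus proton-bound dimers if the vapour is concentrated. Run every distillate with the bubbler in line, and confirm the masses from m/z 87 and 115.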